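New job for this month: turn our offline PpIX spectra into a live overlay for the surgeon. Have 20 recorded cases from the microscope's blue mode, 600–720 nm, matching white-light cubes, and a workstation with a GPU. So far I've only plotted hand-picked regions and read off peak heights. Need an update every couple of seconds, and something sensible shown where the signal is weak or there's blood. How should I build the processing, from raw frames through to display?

I'd use per-pixel linear unmixing, developed by replaying your recordings at acquisition speed. First check that a cube can be acquired within two seconds, since that is the likelier bottleneck.

Subtract darks, mask saturation, correct for exposure, flat field and spectral response, register the bands, and bin 4 by 4. Fit PpIX, autofluorescence measured from your cases, and an offset and slope. Let the slope take either sign: blue mode often uses a filtered lamp, whose red leakage can make the background rise, and forcing it downward can hide weak PpIX. Check residuals on normal tissue and glare. Add photoproduct or the 620 nm PpIX form only if residuals demand it. A precomputed pseudoinverse makes this one matrix multiplication, taking milliseconds in CuPy or PyTorch. Keep negative amplitudes, because clipping hides bad fits.

Divide by registered white-light reflectance, with a floor on the denominator, to reduce distance and absorption effects. This is only partial correction, so call the result relative PpIX. If live white-light cubes aren't practical, normalise to autofluorescence, although that varies with tissue and can be confused with leakage.

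Display three states: colour where PpIX exceeds about three times its uncertainty, clear where it's reliably low, and grey hatching for blood, glare or poor fits. Estimate that uncertainty from each pixel's residuals, since blood raises the detection limit. Flag blood from low reflectance, ideally in green, so it never reads as tumour-free. Fix the colour scale, and blank the overlay during movement or when it's stale.

Tune on 15 cases and test on five, against histology where available. Run it without guiding surgery until it's validated and approved.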